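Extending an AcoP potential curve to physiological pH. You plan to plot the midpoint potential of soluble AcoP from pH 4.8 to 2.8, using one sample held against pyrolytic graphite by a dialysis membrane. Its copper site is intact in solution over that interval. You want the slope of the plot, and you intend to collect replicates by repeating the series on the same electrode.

Expect the wave to be largely lost at pH 3.5 and below. Stability in solution does not protect the direct signal, probably because the protein's structure alters on the surface, though poor orientation could also account for it. Your replicates may suffer too, since limited, informal evidence says that the wave does not return at pH 4.8.

Record a stable pH 4.8 wave first and save the lowest pH for the end. Before any second pass, return the electrode to pH 4.8 and scan it at intervals. Compare it with a control put through equally many transfers at pH 4.8. Continue with that film if the two agree. If an additional loss remains, load fresh protein for each pH and approach the limit in small steps.

Do not read potentials from fading remnants, or take their disappearance as proof that AcoP is inactive. Fit the slope over the stable points only, and report that the direct measurement stops short of the physiological pH of 2.5–3.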